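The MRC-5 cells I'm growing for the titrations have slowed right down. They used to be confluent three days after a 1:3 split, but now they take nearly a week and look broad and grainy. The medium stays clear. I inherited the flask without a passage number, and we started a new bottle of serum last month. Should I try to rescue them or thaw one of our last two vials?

Thaw one vial. Broad, grainy, slowing MRC-5 cells are most likely senescent, which can't be reversed. They manage only about 42 to 46 population doublings, and your flask could be near that limit.

First, though, protect that vial from the two other plausible causes, poor serum and mycoplasma. Test the old culture for mycoplasma by PCR, since clear medium doesn't exclude it, and discard it if positive. Get some of the previous serum lot, or one that a colleague's fibroblasts grow well in. Splitting the old cells into both sera will tell you within about a week whether the new bottle is responsible, but you needn't wait for that to thaw.

Recover the vial into a T25 in fresh MEM with 10% proven serum, change the medium next day, and keep its reagents separate. Split 1:2 or 1:3 as it reaches confluence, and freeze ten or so vials within two or three passages. Record cumulative doublings, counting about 1.6 per 1:3 split. If these cells also struggle in good serum, order low passage stock before using the last vial.

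Stop titrating on the old cells, as their sensitivity may have changed, and run a virus stock of known titre on the new ones before trusting comparisons with recent results.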